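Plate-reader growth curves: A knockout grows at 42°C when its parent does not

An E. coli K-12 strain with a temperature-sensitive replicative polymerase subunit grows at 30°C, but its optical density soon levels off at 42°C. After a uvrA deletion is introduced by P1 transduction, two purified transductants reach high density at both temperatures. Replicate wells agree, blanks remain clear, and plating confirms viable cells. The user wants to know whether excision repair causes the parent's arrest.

Possible cause: The transductants may have recovered the polymerase subunit. Heat-sensitive proteins are often degraded, and any change that replenishes them can restore growth. An error-prone replication mutant supplies its own variants, which can take over during colony purification or overnight culture. More wells only resample those cultures, and another transductant undergoes the same selection.

Main check: Grow the wild type, the parent and both transductants at 30°C, using the stocks that inoculated the plate. Shift to 42°C and sample over time to find when the parent's subunit is depleted. Immunoblot all strains at that point with a loading control.

If a transductant has regained the subunit relative to the parent, its curve cannot tell you how cells survive polymerase shortage. Record improved growth associated with restored protein, and make no claim about repair.

Further checks:

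1. Delete uvrC in the parent. Avoid uvrD, which also works in mismatch repair and at replication forks. Unchanged growth makes excision repair an unlikely cause.

2. Repeat the transduction at 30°C and test colonies of all sizes with minimal passaging. Blot any exceptional growers. Regulated degradation of the subunit offers an independent test.

3. Move the deletion from a rescued isolate into a fresh parent to see whether rescue travels with it. Also restore uvrA in the rescued isolate and sequence the polymerase allele. The deletion could itself affect protein abundance, so do not declare a suppressor from the blot alone.

Interpretation: Attribute the effect to repair when the subunit stays depleted, both deletions help, and rescue transfers with the deletion and is undone by complementation. An unchanged band leaves open suppressors that improve activity or bypass the defect. If the parent's protein is stable but inactive, use the genetic checks. How often suppressors explain such curves is unknown, so test each isolate you intend to use.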